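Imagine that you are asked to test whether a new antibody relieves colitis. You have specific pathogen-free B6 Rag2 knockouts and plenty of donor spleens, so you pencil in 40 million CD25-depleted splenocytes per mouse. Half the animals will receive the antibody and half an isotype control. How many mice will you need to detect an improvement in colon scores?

No number will be enough, because your controls won't get sick. Twenty million of these cells produce severe colitis, yet twice as many prevent it. You have made the conventional CD4 pool big enough to protect in combination with two other passengers, B cells and Foxp3-positive cells lacking CD25. It takes all three, which is why experience with purified CD4 cells misleads you. If you ever want more T cells, take the B cells out first. Here, give 20 million intravenously, set humane endpoints, and calculate your sample size from colon scores at that dose.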